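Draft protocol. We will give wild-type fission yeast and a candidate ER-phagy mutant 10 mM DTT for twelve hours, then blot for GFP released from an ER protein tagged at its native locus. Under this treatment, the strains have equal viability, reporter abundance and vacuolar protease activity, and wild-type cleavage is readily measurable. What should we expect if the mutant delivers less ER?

Comments. One might fear that the mutant simply dies in DTT, but viability is equal.

The readout does depend on processing inside stressed cells, and slower processing can imitate weaker transport. DTT can inhibit vacuolar proteolysis, which is probably why blots can understate its effect relative to nitrogen starvation. To mislead a comparison, however, digestion must differ between the groups. These strains receive the same treatment and have matching protease activity, so expect a smaller free GFP fraction in the mutant. The blot is suitable as drafted.

1. Treat independent cultures of both strains side by side, and harvest at twelve hours.
2. Quantify unsaturated bands, dividing free GFP by the sum of free GFP and full-length protein.
3. Read a reproducibly lower fraction in the mutant as reduced ER-phagy under DTT.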